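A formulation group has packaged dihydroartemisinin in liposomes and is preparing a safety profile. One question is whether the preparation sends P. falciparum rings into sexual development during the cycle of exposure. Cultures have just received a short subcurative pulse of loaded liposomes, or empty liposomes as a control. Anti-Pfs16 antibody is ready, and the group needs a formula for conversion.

Stained cells comprise developing gametocytes plus any parasites expressing Pfs16 without developing. Free dihydroartemisinin can raise the stained fraction without detectably adding gametocytes. Whether liposomes behave likewise is unknown, so compare staining against development.

With N-acetylglucosamine preventing multiplication after day-0 washout, day-1 parasitaemia P represents the starting population. Surviving converters normally become D-shaped or elongated by day 4, giving Giemsa gametocytaemia G. Since G is roughly P times the converting fraction, percentage conversion is 100 × G/P, calculated per arm. A staining increase remains unconfirmed unless this measure or an independent reporter also rises.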